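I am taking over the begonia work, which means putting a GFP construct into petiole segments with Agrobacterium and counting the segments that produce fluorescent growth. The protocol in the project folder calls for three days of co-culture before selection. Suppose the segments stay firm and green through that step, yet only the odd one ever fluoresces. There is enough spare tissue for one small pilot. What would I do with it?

I would hesitate to write off the petioles, because a brief co-culture can hide a workable method. Bud clusters of *Impatiens walleriana* give no GFP after one or two days with Agrobacterium, yet roughly 30% express it after six or seven. That benefit is known for those clusters and isn't established for begonia. Still, healthy tissue that transforms poorly makes a longer period worth trying.

I will inoculate one small batch and divide it between dishes of identical barely damp filter paper. Half will go to our usual selection medium after three days and half after six, with everything else alike. I can't count on the paper to stop the bacteria from overrunning petioles, so I will watch for overgrowth as well as drying.

Four weeks after inoculation, I will divide the segments with living fluorescent growth by the segments originally placed in each group. Anything overgrown or dried out counts as a failure.

If six days gives the better fraction, I will adopt it. Otherwise I will stay at three.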